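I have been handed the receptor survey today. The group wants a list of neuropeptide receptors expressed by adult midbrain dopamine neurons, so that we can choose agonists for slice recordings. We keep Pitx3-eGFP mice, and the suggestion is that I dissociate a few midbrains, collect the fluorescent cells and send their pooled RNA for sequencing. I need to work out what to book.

These reads will come from whichever green cells survive isolation. That favours neurons low in dopamine transporter (Slc6a3), which can climb from about one labelled cell in ten to a majority. Roughly half of those are non-dopaminergic, and I could end up chasing their receptors.

I will therefore index-sort, sequence single cells, and sum counts per mouse from clusters co-expressing Th, Slc18a2 and Slc6a3, reporting transporter-low clusters separately. The skew is not well established, so I will compare my proportions with age-matched sections stained for GFP, TH and Slc6a3, midline included, and take abundances from those.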